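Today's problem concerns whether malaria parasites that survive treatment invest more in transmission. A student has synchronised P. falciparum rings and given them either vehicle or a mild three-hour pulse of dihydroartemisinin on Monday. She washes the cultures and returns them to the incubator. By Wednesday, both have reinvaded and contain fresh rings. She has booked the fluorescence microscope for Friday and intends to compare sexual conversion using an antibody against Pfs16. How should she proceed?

Wednesday's reinvasion is the detail that matters. The parasites she will examine on Friday are the daughters of those she treated.

Why do we check that? When rings meet dihydroartemisinin and are stained within the same cycle, the Pfs16-positive fraction can go up although no additional gametocytes appear. The evidence is limited and the cause unsettled, but a claim about that cycle needs recognisable day-4 gametocytes or an independent reporter. Our student is measuring the following cycle, where Pfs16 is a reasonable readout. She can carry on with her plan.

First, she keeps both cultures at the same haematocrit and feeds them on the same schedule, because culture conditions themselves affect conversion.

Second, before the new generation's schizonts rupture, she adds an egress inhibitor such as ML10 to both samples. Otherwise each asexual parasite could be replaced by several rings while each gametocyte remained one cell, and her percentage would be too low.

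Third, on Friday, about 48 hours after reinvasion, she fixes the cells and stains for Pfs16 and DNA. A slide without primary antibody shows her the background.

Fourth, she hides the slide labels and images both arms with identical settings. She identifies parasites by DNA and then decides whether each is positive. A schizont counts as one parasite, however many nuclei it contains.

Fifth, she divides the positive count by the total parasite count and multiplies by one hundred. That gives percentage conversion for each arm, and treated divided by vehicle gives the effect of the pulse.

Finally, she repeats the experiment with independent cultures to see how much that ratio varies. A reproducible increase can be reported as increased conversion in the generation after ring exposure. She should name both the stage treated and the cycle scored, because her answer applies to that combination.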